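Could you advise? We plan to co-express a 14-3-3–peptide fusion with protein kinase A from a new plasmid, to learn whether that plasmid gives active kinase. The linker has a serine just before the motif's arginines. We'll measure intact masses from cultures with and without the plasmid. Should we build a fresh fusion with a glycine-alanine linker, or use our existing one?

Phosphorylation by the bacteria themselves is the obvious worry, but your plasmid-free culture covers that.

You do have an enzyme facing more than one target, which can yield an unintended product resembling the intended one. In such fusions, the kinase can apparently phosphorylate the linker serine, and 14-3-3 can bind that stretch backwards. Crystallographers therefore need to count residues from the folded domain, try both directions, and prefer linkers without serine or threonine.

That confusion only matters when you must say which residue is phosphorylated or bound. You are asking whether the kinase works, and a phosphate on either serine says that it does. Use the existing fusion, and look for plasmid-dependent mass gains in steps of 80 Da.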